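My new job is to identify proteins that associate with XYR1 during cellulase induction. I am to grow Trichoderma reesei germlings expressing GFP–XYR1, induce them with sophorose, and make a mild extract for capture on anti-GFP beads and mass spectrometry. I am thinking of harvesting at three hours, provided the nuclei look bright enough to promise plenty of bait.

Those beads will also capture detached GFP. In mild extracts of these germlings, intact fusion dwindles from one to three hours while GFP-sized pieces accumulate, even with protease inhibitors, so brightness cannot guarantee bait. At both times I will image, then compare my extract with immediate TCA lysis on one anti-GFP blot. Mostly intact TCA lanes beside fragmented mild extracts would implicate my extraction, which I would rework before capturing anything. If TCA lanes also show heavy fragmentation, I will let their full-length band choose my harvest, checking that bait survives in the input.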